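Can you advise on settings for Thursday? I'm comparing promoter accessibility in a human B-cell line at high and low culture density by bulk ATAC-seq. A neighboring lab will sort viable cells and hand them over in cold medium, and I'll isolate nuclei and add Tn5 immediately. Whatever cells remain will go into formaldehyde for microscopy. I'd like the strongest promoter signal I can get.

Use the standard 37 °C reaction. That temperature costs promoter signal when B cells have been fixed with formaldehyde before tagmentation, and those nuclei do better at 55 °C. Your formaldehyde touches only the microscopy leftovers. The nuclei receiving Tn5 come straight from living cells, and in native B-cell nuclei, 55 °C lowers transcription start site enrichment.

On Thursday, lyse the sorted cells on ice, wash the nuclei, and tagment both density groups for 30 minutes at 37 °C. Then purify and amplify as you normally do.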